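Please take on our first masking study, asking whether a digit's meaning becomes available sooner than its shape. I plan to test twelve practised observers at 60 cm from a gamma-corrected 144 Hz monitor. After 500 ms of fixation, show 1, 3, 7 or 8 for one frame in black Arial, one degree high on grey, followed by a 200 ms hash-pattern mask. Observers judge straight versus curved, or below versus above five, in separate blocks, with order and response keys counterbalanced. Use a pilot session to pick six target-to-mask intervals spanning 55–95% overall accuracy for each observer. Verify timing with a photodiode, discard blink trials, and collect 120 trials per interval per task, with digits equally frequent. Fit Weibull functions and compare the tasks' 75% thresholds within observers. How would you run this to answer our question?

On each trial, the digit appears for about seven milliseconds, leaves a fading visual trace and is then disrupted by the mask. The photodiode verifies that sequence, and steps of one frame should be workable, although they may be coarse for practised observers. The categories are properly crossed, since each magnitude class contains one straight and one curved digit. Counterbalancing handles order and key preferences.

The comparison still assumes that using the same digits and mask makes visibility cancel between tasks. That seems safe because the displays are physically identical, but what does an observer answer after seeing nothing? A hash of straight strokes may hide 1 and 7 better than 3 and 8. If so, practised observers can learn that nothing usually means straight, and score well on digits they never saw. That guess is useless for magnitude, since 1 and 7 fall on opposite sides of five. Shape would get a lower threshold without being processed any sooner. If 1 and 3 were the hardest to see, magnitude would benefit instead. Pooled accuracy conceals either pattern.

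I would add a present/absent pilot with this mask, half the trials blank and all four digits interleaved across your intervals. Calculate d′ for each observer and digit at intermediate intervals, adjust each digit's contrast until detection is similar, and retest. Then run your design with those contrasts fixed across both tasks, reading the thresholds as the viewing time each judgement needs.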